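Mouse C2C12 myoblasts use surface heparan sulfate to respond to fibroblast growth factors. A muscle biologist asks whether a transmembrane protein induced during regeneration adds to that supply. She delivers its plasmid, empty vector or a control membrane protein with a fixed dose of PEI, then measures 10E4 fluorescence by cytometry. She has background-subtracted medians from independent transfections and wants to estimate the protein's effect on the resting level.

Repeat all three transfections with Lipofectamine alongside PEI, include untreated cells, and harvest together without trypsin. The reason follows from how the signal arises.

Let untreated cells give signal U. PEI promotes proteoglycan uptake, leaving a fraction f, so empty vector gives Uf. Suppose the protein multiplies resting levels by a and changes the retained fraction to g. Its signal is Uag, so the test-to-vector ratio is:

R(PEI) = ag/f.

Matching doses does not make g equal f. A protective protein gives R above one even when a = 1, and also beats an inert control protein.

With a reagent that causes no loss, both fractions equal one, giving R(lipid) = a. Verify this condition by comparing lipid-delivered empty vector with U, and try electroporation if they differ. Given similar surface expression, checked with a probe that does not bind heparan sulfate:

log R(PEI) − log R(lipid) = log(g/f).

Estimate this with a confidence interval across transfections. Pure protection approaches U from below, whereas exceeding U with both reagents supports a resting increase. Protection has little direct evidence and needs testing in myoblasts.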